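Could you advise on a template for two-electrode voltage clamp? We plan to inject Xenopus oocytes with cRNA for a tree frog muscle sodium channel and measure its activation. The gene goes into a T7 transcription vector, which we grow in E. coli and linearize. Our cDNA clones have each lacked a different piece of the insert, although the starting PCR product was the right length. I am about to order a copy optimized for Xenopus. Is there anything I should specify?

Specify a gene that differs from the native DNA as much as possible while encoding the identical protein. Your template still grows in bacteria, where conventionally optimized channel genes can go on rearranging. Starting from directly sequenced PCR product, choose the most dissimilar synonym for each codon, remove new repeats and promoter-like motifs, and disable the supplier's optimizer. This remedy comes from poison frog NaV1.4 and is unproven in your vector, so regrow the plasmid and sequence all of it before transcribing cRNA.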